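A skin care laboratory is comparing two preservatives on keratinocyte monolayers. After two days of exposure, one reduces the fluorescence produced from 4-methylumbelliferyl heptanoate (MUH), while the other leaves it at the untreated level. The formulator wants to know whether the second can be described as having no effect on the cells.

Fluorescence is proportional to cell number times esterase activity per cell. Halving one and doubling the other would leave it unchanged, so the flat result needs an independent measurement. Whether preservatives cause such masking is uncertain.

After reading MUH, fix the same wells with 10% trichloroacetic acid, stain their protein with sulforhodamine B, and measure the dissolved dye at 520 nm minus 620 nm. Compare the assays as 100 × (treated − blank) / (untreated − blank), and count parallel wells. If protein and counts drop, the preservative has an effect despite its steady fluorescence.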